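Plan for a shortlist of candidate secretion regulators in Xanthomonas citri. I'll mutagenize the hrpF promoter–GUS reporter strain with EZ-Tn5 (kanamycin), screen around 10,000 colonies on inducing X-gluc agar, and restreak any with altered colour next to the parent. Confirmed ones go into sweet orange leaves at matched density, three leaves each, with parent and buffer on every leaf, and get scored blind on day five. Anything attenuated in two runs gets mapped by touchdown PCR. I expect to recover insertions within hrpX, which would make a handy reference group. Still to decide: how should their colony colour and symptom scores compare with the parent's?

The obvious expectation is that hrpX insertions give white or very pale colonies and essentially no disease. HrpX activates the hrpF promoter, along with the other type III secretion operons and many effector genes. Without it, GUS should fall to background while the parent turns blue. The mutants should also fail to deliver PthA4, which drives canker formation. On day five, the parent should show water-soaking and early swelling, depending on the inoculum, while mutant sites look much like buffer.

What could undo this is a phenotype caused by something other than the mapped gene, such as polarity on a neighbour or a second mutation. For that to change the prediction, though, the side effect would have to restore reporter expression and secretion in a cell lacking their activator. That is very unlikely. Its regulator hrpG is transcribed divergently, so ordinary polarity would not silence it, and further damage would in any case leave the mutant pale and avirulent. EZ-Tn5 carries no transposase gene, so insertions are stable and usually single. Independent hrpX hits would not share a chance secondary mutation either. Complementation will matter when assigning a role to an unfamiliar gene on the shortlist, but the function of hrpX is already established.

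The reference group will probably be small. With a gene of about 1.4 kb in a genome of about 5 Mb, 10,000 random insertions should give roughly three hits, with a modest chance of none. An insertion at the extreme 3′ end might retain some activity, which the mapped position would explain.

The straightforward expectation holds. Disruptive hrpX insertions should be white or nearly white beside the blue parent and score at or near the buffer level in both leaf runs. I'll use them as the reference for complete loss of function when ranking the other candidates.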